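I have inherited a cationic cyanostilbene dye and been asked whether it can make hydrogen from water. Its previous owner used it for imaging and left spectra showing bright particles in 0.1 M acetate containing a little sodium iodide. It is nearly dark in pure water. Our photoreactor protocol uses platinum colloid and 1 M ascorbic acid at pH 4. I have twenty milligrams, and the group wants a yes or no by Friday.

I need to know whether those particles survive the change of medium. This dye seems to depend on aggregation to restrict its motion, so a dissolved sample could give me a false no. I might expect molar donor to salt it out, but the particular anion can matter more than the salt level. Ascorbate in excess can dissolve cationic aggregates, probably by displacing their counterion.

The imaging recipe therefore won't transfer. I'll titrate sodium iodide into 0.1 mM dye in the real donor solution, track fluorescence quantum yield, and look for particles under the microscope. I should allow for tens of millimolar, even if less than one sufficed in acetate. Platinum can still evolve hydrogen with iodide present.

At the plateau dose, I'll mix fresh vials with about 8 µM platinum, purge with nitrogen and illuminate, including one with water replacing the salt. I won't anneal, since that may sacrifice around nine tenths of the activity. Those estimates come from just one other dye family. Afterwards I'll filter and retest both fractions, expecting any activity to follow the solid.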